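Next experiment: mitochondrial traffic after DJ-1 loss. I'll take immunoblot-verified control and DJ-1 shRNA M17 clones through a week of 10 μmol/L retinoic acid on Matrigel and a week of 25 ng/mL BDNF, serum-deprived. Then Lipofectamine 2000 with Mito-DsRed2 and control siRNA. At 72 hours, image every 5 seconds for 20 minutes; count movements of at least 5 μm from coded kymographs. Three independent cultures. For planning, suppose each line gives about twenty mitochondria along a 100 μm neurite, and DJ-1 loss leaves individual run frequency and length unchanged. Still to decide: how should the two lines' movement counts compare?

Let's start with what goes into a movement count: the number of mitochondria in view, how often each runs, the fraction of runs reaching 5 μm, and the recording time. We have about twenty mitochondria per 100 μm in both lines, the same run frequency and length, and twenty minutes each. Every term matches.

We might worry that DJ-1 loss fragments mitochondria, giving us more objects and therefore more events without any change in transport. But to raise the count by half that way, we would need about thirty mitochondria per segment against twenty. Our planning assumption gives us twenty in each, so any fragmentation has not changed the number available to move. Likewise, different neurite lengths won't matter if we score equal segments.

Could we detect runs less well in one line? At a rough speed of 0.5 μm per second, a 5 μm run takes two frame intervals, so we may miss some brief runs or confuse crossing tracks. To create a difference, though, those losses would have to be substantially unequal. With matching density, run lengths and imaging, we have little reason to expect that.

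So we should expect about the same movement counts in both lines, a knockdown-to-control ratio near one. If each mitochondrion averages r qualifying runs per recording, both give about 20r movements per 100 μm in twenty minutes. We can go ahead as planned and report counts in those units, with mitochondrial density alongside.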